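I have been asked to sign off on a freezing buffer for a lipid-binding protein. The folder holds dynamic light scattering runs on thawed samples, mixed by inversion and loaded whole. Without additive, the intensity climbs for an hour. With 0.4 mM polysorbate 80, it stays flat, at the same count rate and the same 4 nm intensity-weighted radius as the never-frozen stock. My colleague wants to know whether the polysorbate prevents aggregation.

A flat trace would mislead me if aggregates had formed during freezing and then merely stopped growing. In that case the signal would already differ from fresh protein at the first reading, with large particles dominating the radius. Here both count rate and radius match the never-frozen stock, and nothing was filtered or spun out beforehand. Even a little micron-sized material would stand out, so there is no hidden population of stalled aggregates. I'll read the trace in the ordinary way and report that 0.4 mM polysorbate 80 prevents detectable aggregation under these conditions.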